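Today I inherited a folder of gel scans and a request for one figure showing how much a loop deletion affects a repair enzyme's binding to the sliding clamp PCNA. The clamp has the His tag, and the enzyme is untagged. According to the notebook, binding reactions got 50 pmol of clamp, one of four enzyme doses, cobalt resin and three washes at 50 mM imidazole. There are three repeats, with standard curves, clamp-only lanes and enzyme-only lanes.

Each lane is the outcome of two events: enzyme binds clamp, and clamp hangs on to cobalt through the washes. At this much imidazole, I can't assume the second is independent of the first. A clamp carrying enzyme might be retained better.

My reflex is to divide enzyme by clamp, but what would that do? If the intact enzyme kept three times as much clamp on the resin as the deletion did, the deletion's relative score would be inflated threefold. I would be dividing away the effect I was asked to show.

I don't know how common this is, so I'll first plot clamp recovery against dose for both enzymes, starting from the clamp-only lanes. Only flat, overlapping trends across the repeats would justify my reflex.

Otherwise, I'll take pmol of enzyme with clamp, subtract pmol without clamp, and calculate deletion over wild type dose by dose. Any per-clamp figure will use the 50 pmol input. The clamp plot will sit alongside, and my legend will call the comparison semiquantitative, since retention contributes to it.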